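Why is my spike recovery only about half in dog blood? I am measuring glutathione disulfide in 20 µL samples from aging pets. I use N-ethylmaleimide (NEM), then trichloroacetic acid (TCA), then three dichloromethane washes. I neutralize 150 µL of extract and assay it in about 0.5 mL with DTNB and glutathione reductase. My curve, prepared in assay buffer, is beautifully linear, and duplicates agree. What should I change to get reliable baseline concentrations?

The natural first move is to add another wash, assuming that leftover NEM is responsible. NEM does inhibit the reductase, but dichloromethane treatment can itself halve the rate, probably through solvent dissolved in your extract. More washing will not remove that. Your buffer standards run unhindered, so samples read low. Extracting the standards would repair the apparent recovery while leaving the signal weak, and chloroform or ethyl acetate would weaken it further.

Use 1-octanol, which scarcely mixes with water and spares about 95% of the activity:

1. Mix fresh blood at once with nine volumes of hypotonic buffer containing 2–2.5 mM NEM. Wait two minutes, bring TCA to 1.5–2%, and pellet the protein.
2. Combine 150 µL of supernatant with 750 µL of octanol. Shake for two minutes and centrifuge for 30 seconds at 10,000 × g. **Keep the bottom layer**, since octanol floats, unlike dichloromethane.
3. Repeat twice with fresh octanol. Each round takes out about 80% of the remaining NEM, and you do not need to evaporate afterward.
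4. Neutralize with 350 µL of 0.2 M phosphate, pH 7.4, plus 5 µL of 2 M Tris base, checking the pH on a dummy sample.
5. Supply 0.15 mM each of DTNB and NADPH, then reductase to 0.2 U/mL. Follow A412 for two minutes, with samples and standards at the same temperature.
6. Subtract the blank rate, because the enzyme slowly reduces DTNB by itself. Divide by the calibration slope from standards given the entire preparation, and multiply by the dilution factor.

Performance in human blood does not guarantee performance in dogs, so repeat your spikes and replicates. Also run a processed standard beside one in buffer. If it still lags badly, find the responsible step by testing TCA only, TCA with octanol, and finally both with NEM.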